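How can a drug hit its target and seem to do nothing? I've been reading about DL-AP5, which blocks NMDA receptors and should protect injured neurons. Around pH 7.0, one of its isomers also strengthens a damaging acid-activated current, possibly wiping out the benefit.

Then there is valinomycin, which should accelerate a charge-transporting enzyme in vesicles by removing the voltage it works against. With one nitric oxide reductase, it inhibits the enzyme as well, so the rate may barely move. In both, a side action works against the intended one.

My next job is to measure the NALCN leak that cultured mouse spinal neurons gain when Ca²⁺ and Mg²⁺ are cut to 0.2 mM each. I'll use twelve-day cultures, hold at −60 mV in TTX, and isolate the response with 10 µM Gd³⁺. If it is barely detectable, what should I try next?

I too am trusting one compound to change one thing, so two cancelling effects would look like absence. Gd³⁺ is my valinomycin. In neocortical cultures it seems also to block a voltage-dependent outward current that emerges in low divalents. If spinal neurons share that current, which I can only suspect, I could abandon a substantial leak.

I have no purer isomer to switch to, but I can change voltage. I'll map the Gd³⁺-sensitive response from −100 to −50 mV, looking for reversal far negative of 0 mV. If I find it, I'll anchor at −100 mV, where the outward current should matter least, and multiply by 0.6 for the driving force at −60 mV. That presumes an ohmic channel. Since hyperpolarization can reduce NALCN's conductance in cell lines, I'll record it as a rough estimate, with the real gain possibly larger.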